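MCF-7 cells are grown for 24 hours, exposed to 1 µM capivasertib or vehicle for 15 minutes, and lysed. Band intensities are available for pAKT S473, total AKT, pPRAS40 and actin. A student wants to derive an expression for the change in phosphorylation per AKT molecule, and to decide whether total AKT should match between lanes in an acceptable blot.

Use the ordinary pAKT/total AKT ratio, and expect total AKT to match between lanes. Let L be the amount loaded, A the AKT abundance and f the phosphorylated fraction. The pAKT signal is proportional to LAf and the total signal to LA, so their ratio tracks f. Dividing the treated ratio by the vehicle ratio gives its fold change.

Many hours of ATP-competitive inhibition can reduce A, but 15 minutes leaves too little time for appreciable loss. Unequal total AKT therefore calls for checking loading and transfer. Confirm inhibition by reduced pPRAS40/actin.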